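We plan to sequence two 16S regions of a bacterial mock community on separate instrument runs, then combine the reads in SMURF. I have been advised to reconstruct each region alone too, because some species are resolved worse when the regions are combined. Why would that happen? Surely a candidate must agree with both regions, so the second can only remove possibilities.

Your argument holds for intersecting lists, but the software fits read counts.

Each organism contributes reads through two PCRs. The model describes the expected share of read type i as Σ M(i,j)x(j), summed over references j, where x(j) is a reference's abundance and M(i,j) is its chance of yielding that read. Adding a region changes the fitted weights, and nothing requires them to become more concentrated. One possible reason they spread is that PCR bias and sequencing errors produce uneven counts, which the model accommodates by recruiting similar references.

In two-region mocks, average resolution improves, while roughly 40% of species do worse than in their better region.

Detecting that requires three fits: each region alone and both together, with identical reads, references and filters. Merge groups by species, drop species under 0.1%, and renormalize. Normalize all of a target's candidate weights to proportions p. Since n equal candidates have entropy ln n, exp(−Σ p ln p) measures the effective candidate count.

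Profile your community jointly, report all three counts for each important species, and keep the better region's list beside any losing joint list until independent sequencing decides.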